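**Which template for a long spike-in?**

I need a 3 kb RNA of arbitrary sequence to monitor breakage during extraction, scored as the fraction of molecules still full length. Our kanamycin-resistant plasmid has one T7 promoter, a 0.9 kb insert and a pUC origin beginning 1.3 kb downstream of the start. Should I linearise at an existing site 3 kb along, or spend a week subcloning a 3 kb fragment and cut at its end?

**Best answer**

The routes differ in what gets copied, since the quicker one borrows a stretch that normally does another job. Such DNA was never selected for letting your enzyme pass, so it can contain stopping points that nobody had reason to record.

Here the borrowed stretch includes the pUC origin, where T7 polymerase can terminate about half the time. A sequence resembling a terminator is the likely explanation, though the exact site is unsettled and the rate may differ in your construct. Much of your spike-in could therefore be short before it ever meets a sample, and you would blame the extraction for breaking it.

Spend the week, so that transcription ends before the origin begins. Put the 3 kb fragment directly after the promoter, confirm that it brings no second T7 promoter, and cut at its far end. Then examine a small DNase-treated batch on a denaturing gel. It should give one 3 kb band before you trust it to report breakage.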